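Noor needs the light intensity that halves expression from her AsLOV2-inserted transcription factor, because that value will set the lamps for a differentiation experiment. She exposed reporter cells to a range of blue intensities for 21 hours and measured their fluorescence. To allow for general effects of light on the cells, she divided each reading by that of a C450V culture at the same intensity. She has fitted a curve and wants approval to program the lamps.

Noor should revisit the denominator first. C450V can keep switching overnight, tenfold or more in a strong construct, so dividing by it can cancel real regulation and overestimate the intensity needed. She should repeat the series with Q513L (full-length phototropin numbering), the parent and the factor lacking AsLOV2, subtracting plain-cell background throughout. Because reports on Q513L are mixed, she must check that it resembles the parent in darkness and stays flat wherever the insert-free factor does. If it passes, she can divide by Q513L, refit, and find where expression reaches half its dark value.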